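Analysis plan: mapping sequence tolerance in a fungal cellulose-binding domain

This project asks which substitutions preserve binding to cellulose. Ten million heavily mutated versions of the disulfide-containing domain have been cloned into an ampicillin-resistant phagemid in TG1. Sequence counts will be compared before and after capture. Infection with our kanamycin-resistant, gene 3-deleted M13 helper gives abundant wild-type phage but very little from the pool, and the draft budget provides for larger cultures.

We will change the production host before scaling up. Extra volume is a poor remedy for a deficit that can span several logs, and variants lost during production could be mistaken for nonbinders. Harmful variants may be reinfecting TG1 through its F pili. Evidence for that cause is thin, so we will judge the change by yield and diversity.

TG1 will serve only for cloning, titering and recovering captured phage. For production, we will establish the helper as a plasmid in F-negative DH5alpha, make those cells electrocompetent, and introduce library DNA purified from TG1 grown without helper. Our target is at least 30 million transformants, which should preserve roughly 95% of an even pool. After outgrowth, cultures will receive 50 µg/mL ampicillin and 70 µg/mL kanamycin and shake overnight at 32°C without baffles.

At 10^10 colony-forming units per mL, 1 mL of buffered, blocked supernatant provides 1,000 copies per variant. We will sequence plasmid, packaged and captured pools, calculating enrichment against the packaged pool. Further rounds will repeat the plasmid transfer.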